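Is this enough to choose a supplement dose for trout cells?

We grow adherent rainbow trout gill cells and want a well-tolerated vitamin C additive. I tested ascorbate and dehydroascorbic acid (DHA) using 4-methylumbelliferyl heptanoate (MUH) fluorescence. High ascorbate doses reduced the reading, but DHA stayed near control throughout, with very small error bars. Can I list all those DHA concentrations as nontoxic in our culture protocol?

You need a second readout for DHA first. MUH adds up the esterase activity in a well, so fewer cells can give the same signal if each is more active. That explanation is untested for DHA, but in glioblastoma cells MUH can overlook a protein deficit approaching half while responding properly to ascorbate. I don't know whether trout cells do this, and small error bars cannot tell you.

Set up separate 24-hour and 48-hour plates at a density that gives linear readings. After measuring MUH, immediately wash with cold PBS, fix with 10% trichloroacetic acid for 30 minutes at 4 °C, and run a standard sulforhodamine B protein stain on those very wells. Photograph and count companion wells, starting before treatment.

For both assays, work out 100 × (treated − blank) / (untreated − blank) at each concentration. Reject doses where protein and counts decline, however healthy the fluorescence looks. A dead-cell stain will help distinguish killing from slowed growth. If MUH tracks your counts across the range, you can use it alone for these conditions afterward.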